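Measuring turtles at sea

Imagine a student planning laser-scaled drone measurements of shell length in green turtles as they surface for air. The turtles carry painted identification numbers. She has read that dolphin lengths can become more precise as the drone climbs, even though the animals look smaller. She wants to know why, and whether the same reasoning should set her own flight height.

The pattern she describes applies to straight, stationary dolphins photographed with a 25 mm lens on a Micro Four Thirds camera. Their laser-scaled lengths vary by some 2–3% from 16 m and by nearer 1% from 40–50 m.

The explanation is partly geometry and partly inference. A 1% error in height necessarily produces a 1% error in length, and it takes only 16 cm to make that error at 16 m, against 50 cm at 50 m. Imperfect height readings are thus a plausible source of the added scatter, although differences in marking and processing the photographs could also produce it.

This reasoning cannot select a height for turtles. Even in dolphins, the advantage sometimes reverses when the animals are surfacing.

The student should first estimate bias with a shell-sized float of known length, using about ten separate hovers at each of 16, 30 and 45 m. She should then estimate scatter from repeated passes over numbered turtles at those same heights. Her survey height should be the one at which individual turtles measure most consistently and the float shows acceptable bias.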